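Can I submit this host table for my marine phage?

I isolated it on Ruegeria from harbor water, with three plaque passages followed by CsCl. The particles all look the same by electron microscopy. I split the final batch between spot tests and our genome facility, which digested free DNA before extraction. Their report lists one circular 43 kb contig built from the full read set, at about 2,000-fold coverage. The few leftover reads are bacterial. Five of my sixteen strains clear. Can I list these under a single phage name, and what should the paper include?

Yes, one name is justified, and the five strains need only the normal confirmation of infection.

The time to withhold a name is when purity rests on plaques, a gradient and pictures alone. Plaque picking assumes that phages separate independently, CsCl sorts by density, and microscopy shows size and shape. Two different phages can get through all three together, and the stock might then lyse the hosts of either. It is not known how often that happens.

Your facility's report answers that question. They sequenced protected DNA deeply from the batch you assayed, assembled the full read set, and found one genome with no other viral reads left over. That is one phage within the detection limit. Screening new plaques with genome-specific PCR, or following separate genomes by qPCR, would serve no purpose here.

I would finish the work like this.

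1. Make a tenfold dilution series from that batch. Plate it on the five cleared strains and the isolation host, with a buffer control for each.
2. Look for discrete plaques at high dilution. A strong spot can kill cells without producing progeny, so clearing alone does not establish a host.
3. Work out PFU per mL as plaques divided by the product of the dilution and the milliliters plated. Divide each result by the titer on the isolation host to obtain the efficiency of plating. Repeat with independently grown cultures.
4. If a strain clears but gives no plaques, infect it in broth and titer the starting and final samples on the isolation host. A rise shows productive infection.
5. Tabulate all sixteen strains as productive hosts, clearing only, or no detectable effect.

In the methods, give the nuclease treatment, assembly approach, coverage and fraction of reads mapped, and say that the sequenced and assayed material were the same batch. Then submit the table under your phage's name.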